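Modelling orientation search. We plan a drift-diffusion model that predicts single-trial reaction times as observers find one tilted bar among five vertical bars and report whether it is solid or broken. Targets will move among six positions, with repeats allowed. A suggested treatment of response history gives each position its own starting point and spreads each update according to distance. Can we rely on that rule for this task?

These reaction times arise in sequence, with recent responses biasing where each decision starts. In sparse colour pop-out, the latest response helps almost solely at its own position, while older ones also help elsewhere. Judging from one trial back therefore yields a position-specific model that fits considerably worse. The graded rule clearly beats both extremes there, with firmer support for partial transfer than for the distance gradient itself. For orientation, it is a promising candidate to test.

1. Compute each observer's switch-minus-repeat benefit at changed positions for lag 1 and pooled lags 2–8, so delayed transfer can show. Keep specificity if both group confidence intervals exclude a meaningful benefit.

2. Otherwise, update every position's starting bias after each trial: new bias = retention × old bias + step × response × exp(−distance/range), coding responses as ±1. This carries the whole history.

3. Fit uniform and target-only updates too, preserving the other priming rules for a fair comparison.

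4. Overlay predictions on benefits by lag, since in colour search the graded rule slightly overstates immediate transfer and understates later transfer.

Adopt the graded rule for these bars if it beats both rivals on AIC.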